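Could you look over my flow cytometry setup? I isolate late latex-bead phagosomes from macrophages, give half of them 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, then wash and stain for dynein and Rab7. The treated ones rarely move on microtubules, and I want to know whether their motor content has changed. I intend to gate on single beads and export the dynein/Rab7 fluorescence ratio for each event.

Export each channel separately, since a single-bead event already gives signal per organelle. Expect cholesterol extraction to remove about half the Rab7, and flotillin too, while dynein stays attached. Your ratio, relative to control, is dynein retained divided by Rab7 retained, so it would show a false doubling: 1/0.5 = 2. Compare background-subtracted medians instead. Transport can fail with every motor present, and dynein becomes less clustered, so inspect the rims by confocal microscopy. Findings differ between labs, so check both proteins' retention in your own samples.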